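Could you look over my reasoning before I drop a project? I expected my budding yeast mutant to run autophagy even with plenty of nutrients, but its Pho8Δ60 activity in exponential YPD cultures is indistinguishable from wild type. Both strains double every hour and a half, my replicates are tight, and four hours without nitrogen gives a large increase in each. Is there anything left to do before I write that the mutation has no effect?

Yes, measure it with division stopped. At your growth rate, cells retain only about two hours' worth of activated enzyme, because new growth continually dilutes it. A mutant working at a fifth of the starvation rate would show only about a tenth of your starvation increase. Identical doubling times do not help, since the difference shrinks while background stays. Your starved cells hardly divide, so they cannot demonstrate sensitivity during growth.

Grow three log-phase cultures of each strain, including synthetic medium if you can. Sample at OD600 0.3, then split them and bring one portion to 200 mM hydroxyurea from a fresh 2 M stock. Keep the other in log phase. Assay both after four and eight hours, normalizing to protein.

Look for activity climbing in the arrested mutant while arrested wild type stays level. If wild type climbs too, the drug is confounding the test. Blot for phosphorylated Sch9 to make sure TORC1 remains on.

Support comes from a single hyperactive allele, and arrested cells still gain mass, so avoid quoting absolute flux. A flat result after arrest would be a much better reason to stop.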